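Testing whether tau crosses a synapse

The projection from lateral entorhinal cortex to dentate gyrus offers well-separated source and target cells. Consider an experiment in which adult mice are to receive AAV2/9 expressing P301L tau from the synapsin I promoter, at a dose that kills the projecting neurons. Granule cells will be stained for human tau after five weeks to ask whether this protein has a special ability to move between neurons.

The essential control combines reporter and tau in one injection. Give 2 billion particles each of eGFP and tau vectors, alongside a group receiving 3 billion of eGFP vector alone. By itself, eGFP stays within the pathway. When tau destroys the projection, eGFP also appears in scattered granule cells. Escape of vector from dying terminals is the likely reason, although cells may instead absorb leaked protein. A negative reporter-only group therefore describes intact axons and cannot establish tau transfer. Whenever the co-injected reporter appears downstream, record the labeled cells without counting them as tau-specific propagation.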